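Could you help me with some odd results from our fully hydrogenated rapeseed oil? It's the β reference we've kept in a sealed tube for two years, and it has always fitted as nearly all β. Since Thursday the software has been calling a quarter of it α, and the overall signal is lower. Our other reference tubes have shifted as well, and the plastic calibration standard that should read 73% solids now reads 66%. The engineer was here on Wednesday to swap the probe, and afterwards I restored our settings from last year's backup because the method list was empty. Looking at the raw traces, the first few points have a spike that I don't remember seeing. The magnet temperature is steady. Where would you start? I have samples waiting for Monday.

Start with the restored settings, which belong to the old probe. The spike is probably the new probe still ringing when acquisition starts, which distorts the early points that separate α from β. The plastic standard has shifted too, so your fat is very unlikely to have changed.

1. Save the current settings, then ask the engineer today for the new probe's dead time, pulse lengths and any configuration saved on Wednesday.
2. Run an empty tube. A spike there points to ringing or pulse breakthrough. Increase the dead time a microsecond or two at a time until it disappears.
3. Check tuning, then reset the resonance, 90° pulse, phase and gain. An old pulse length could explain the lower signal.
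4. Recalibrate with all the plastic standards, since the correction factor depends on probe and dead time. Do this last, or it may hide the fault.
5. Confirm that the standard reads 73% and the rapeseed fits as β. If the dead time changed, update the fit's time axis and re-establish its reference shapes. Don't melt that β tube.

If the spike persists, or clearing it loses much of the solid decay, have the engineer check the probe and connections. Keep Monday's samples at their storage temperature until the checks pass, rerun anything measured since Wednesday, and make a fresh backup.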